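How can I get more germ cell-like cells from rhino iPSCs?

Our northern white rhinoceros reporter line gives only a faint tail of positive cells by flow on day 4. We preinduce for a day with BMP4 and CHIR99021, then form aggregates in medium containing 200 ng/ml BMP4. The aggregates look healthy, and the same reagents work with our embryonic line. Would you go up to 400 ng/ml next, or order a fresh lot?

Try aggregates with no BMP4, fully replicated alongside 20, 75 and 200 ng/ml, and leave your preinduction alone. Specification needs BMP, but that first day may supply enough, and in some lines more suppresses induction. Doubling it could make matters worse.

Gate on undifferentiated and reporter-free cells. The zero-dose aggregates may be your richest sample, so never use them to define negative. Choose by percentage and positive cells per aggregate, then confirm germ cell markers. Support for this effect is limited, so repeat the titration with every clone.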